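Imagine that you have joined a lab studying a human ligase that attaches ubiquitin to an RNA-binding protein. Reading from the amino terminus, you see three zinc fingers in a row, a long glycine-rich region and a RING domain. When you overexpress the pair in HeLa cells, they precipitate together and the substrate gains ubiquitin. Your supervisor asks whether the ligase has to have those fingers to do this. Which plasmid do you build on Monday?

Build the one that lacks all three fingers and keeps every residue of the glycine-rich region. Let the predicted edge of the third finger tell you where to cut.

Why not just change a conserved residue in each? Because you would then have three broken fingers hanging on your enzyme, and they can do harm that their absence would not. Why not use the RING alone? Because floppy regions can bind substrates too. Both shortcuts can make an optional domain look essential.

Now ask two questions. Does the protein still bring down its substrate? And when you capture tagged ubiquitin, is the substrate still there? Include wild type, vector alone and an inactive RING, since HeLa cells have ligases of their own.

Two yeses at comparable expression tell you that the fingers are optional for this substrate in this experiment. A no tells you less, so move the boundary and see whether the enzyme still ubiquitylates itself. The evidence behind this warning is limited, and many point mutants behave well. You can check yours by running it beside the deletion.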